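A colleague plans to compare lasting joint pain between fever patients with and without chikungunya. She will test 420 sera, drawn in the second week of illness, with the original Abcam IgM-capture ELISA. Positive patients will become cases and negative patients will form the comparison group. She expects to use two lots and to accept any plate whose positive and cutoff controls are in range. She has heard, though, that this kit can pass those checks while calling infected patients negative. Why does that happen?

It happens because the kit's controls give signal without antigen or detection antibody, whereas a patient's serum needs both. In a lot with weak detection antibody, essentially every true positive reads negative and the controls stay in range. The likeliest account of the controls is that they are biotinylated IgM, held by the capture antibody and bound directly by streptavidin-enzyme.

Only some lots are faulty, but one would be enough to put infected patients into her comparison group and distort the difference in joint pain. I would amend the plan as follows.

1. Most importantly, put an independently confirmed chikungunya IgM-positive serum on every plate. A weak one that reads positive consistently is a sensible first candidate.
2. Screen both lots before using study samples. One workable panel has 8 to 10 known sera, with a negative and positives from weak to strong. This matters because a kit can detect a single serum yet miss over half of true positives. A sensitivity estimate would need a larger panel.
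3. Whenever the independent serum fails to read positive, leave that plate's negative patients unclassified and retest them with another lot or assay.
4. To see what the supplied controls monitor, run them beside a confirmed weak positive with all reagents, without antigen, and without detection antibody. A control that keeps its color when the serum loses it cannot warn her about the omitted reagent.
5. If one lot fails and the other works, she can try substituting the working reagents singly to see which restores the serum's signal.

The revised kit, with specific IgM serum controls and an adjusted detection antibody concentration, detects known positives consistently and is the better purchase. With either version, she should assign a patient to the comparison group only when the lot has passed its panel and the plate has passed both the kit controls and the independent serum.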